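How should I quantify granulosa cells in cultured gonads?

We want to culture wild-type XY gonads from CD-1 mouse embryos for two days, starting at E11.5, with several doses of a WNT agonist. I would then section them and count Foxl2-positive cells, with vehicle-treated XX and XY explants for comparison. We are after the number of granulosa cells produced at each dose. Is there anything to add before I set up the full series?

First find out how many of the cells you would call granulosa also carry Pax8. Take a few treated explants and a few of each control, matched for stage and strain, and run RNAscope for Foxl2, Pax8 and Sox9. Check that dim Pax8 is detectable over a negative-control probe, then include those dim cells in your tally.

The reason comes from XY Znrf3-null gonads on C57BL/6J. There, Pax8-expressing supporting-like cells expand greatly and gain Foxl2, so a Foxl2 count can overstate granulosa numbers. The ones most like granulosa cells have the weakest Pax8, which is why a bright-only cutoff fails. The expansion has not been established in agonist-treated CD-1 explants, but a high-WNT model like yours warrants the same check.

Compare your pilot counts with and without the Pax8 carriers. Call both marker-defined, because Pax8 also occurs in other cells and can be too faint to detect. If your reading of the agonist's effect stays the same, run the series with Foxl2 alone. If it shifts, try co-staining at every dose and plot the Pax8-positive and Pax8-negative Foxl2 cells separately.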